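The drug anhydrotetracycline makes the protein TetR let go of DNA. When TetR carries a candidate activating domain in rodent malaria parasites, the resulting fall in reporter signal looks like a measure of that domain's strength. But bare TetR can also activate the reporter, by means unknown.

In *Streptomyces* bacteria, inserting a second antibiotic gene cluster can boost production, seemingly because two copies beat one. Yet a lone copy at the new site can match the gain, possibly because it is better expressed there.

Neither explanation is tested until a control keeps everything except the feature being credited.

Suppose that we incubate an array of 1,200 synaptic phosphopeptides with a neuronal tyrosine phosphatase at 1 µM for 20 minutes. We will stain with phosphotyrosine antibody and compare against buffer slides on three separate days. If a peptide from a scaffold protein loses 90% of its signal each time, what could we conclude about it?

This comparison also takes away the entire agent at once, so it cannot tell which aspect is responsible. The cases match in logic, without sharing a mechanism.

- **The feature credited** is the domain, the copy number or, here, catalysis.
- **Its overlooked companion** is TetR, the new location or, here, protein that could sit over the phosphotyrosine.
- **The possible false discovery** is an activator, a dosage effect or, here, a substrate.

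We could conclude only that the peptide is a candidate with reduced antibody signal. Even a large loss does not establish dephosphorylation, since an inactive mutant can yield more strong hits than active enzyme, for reasons unresolved.

Test a catalytic mutant at 1 µM. It is a less straightforward baseline than bare TetR, because cysteine mutants can trap substrates, so a shared hit needs investigation. Use an antibody against the phosphatase to see whether protein remains on the spot. Then react the soluble peptide with enzyme, stop samples at intervals with 1% trifluoroacetic acid, and call it a substrate if HPLC shows product accumulating.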